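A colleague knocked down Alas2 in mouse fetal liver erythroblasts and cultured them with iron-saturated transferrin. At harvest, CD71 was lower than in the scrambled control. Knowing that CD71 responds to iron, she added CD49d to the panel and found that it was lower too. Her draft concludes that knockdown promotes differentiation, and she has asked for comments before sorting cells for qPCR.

Stage blinded cytospins by nuclear condensation and cell size before claiming any direction. Adding CD49d did not provide an independent check, because heme-deficient, iron-loaded erythroblasts can lose both markers while remaining less mature. The evidence comes from one human line, so your slides must decide for mouse cells.

If the knockdown looks younger, test whether 1 mM 5-aminolevulinic acid during differentiation restores heme and mature forms. For qPCR, replace the sort with an earlier control harvest that looks no more mature than the knockdown. Until then, report only lower marker staining.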